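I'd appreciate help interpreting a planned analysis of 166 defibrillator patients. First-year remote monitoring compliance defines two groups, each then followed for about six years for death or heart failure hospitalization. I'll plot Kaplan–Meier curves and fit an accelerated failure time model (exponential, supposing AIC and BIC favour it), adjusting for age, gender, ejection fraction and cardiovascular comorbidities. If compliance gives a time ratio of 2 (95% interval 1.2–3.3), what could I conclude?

Suppose your estimate proved misleading despite good fit statistics. One place to look would be the constant hazard, since AIC and BIC only rank the models you offer them. But an exponential time ratio of 2 is a hazard ratio of 0.5, essentially a comparison of adjusted event rates. With similar follow-up in both groups, moderate changes in hazard over time are unlikely to manufacture that. For illustration, the same hazard ratio with a Weibull shape of 0.8 or 1.3 gives time ratios of roughly 2.4 or 1.7. A serious distortion would need a strongly changing hazard with unequal follow-up, or very different effects over time, which your curves and a Cox fit should expose.

Next I would look at the clock, because counting the year needed to qualify as compliant could give that group guaranteed survival. You describe classifying first and following afterwards, which avoids this, provided time zero is the end of year one for everyone.

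The step your diagnostics cannot see is why patients comply. Frailty, poor medication adherence, limited support or early deterioration could reduce transmissions and also raise risk. To explain the whole estimate, an unmeasured factor would need roughly a threefold association with both compliance and outcome, though much less would bring the interval to 1. Some contribution is likely, which limits a causal claim while leaving the prognostic association meaningful.

You could conclude that, among patients reaching the one-year mark, compliance is associated with about twice the time to death or heart failure hospitalization after adjustment, with 1.2 to 3.3 times compatible with the data. Under your model, that is a hazard ratio of 0.50 (about 0.30 to 0.83). Give the Kaplan–Meier event-free proportions alongside it for absolute scale. The association is unlikely to be an artefact of the exponential model, though it would not show that improving compliance doubles event-free time.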